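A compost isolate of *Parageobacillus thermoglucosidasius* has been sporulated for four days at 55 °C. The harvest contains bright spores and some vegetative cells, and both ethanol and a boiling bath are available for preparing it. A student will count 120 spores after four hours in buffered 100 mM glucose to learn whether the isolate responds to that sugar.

A spore darkens only if it can respond to glucose and its preparation leaves it ready. A low count therefore implicates the strain only when preparation is sound.

Ethanol alone provides readiness, as does heat alone. Their effects do not add: ethanol followed by boiling leaves 5% or fewer germinating, even after intervening washes.

It follows that the student must pick one. She can use 50% ethanol (one hour, 25 °C) and four water washes, skipping the bath. Alternatively, she can wash with water, heat (30 minutes, 100 °C) and cool on ice.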